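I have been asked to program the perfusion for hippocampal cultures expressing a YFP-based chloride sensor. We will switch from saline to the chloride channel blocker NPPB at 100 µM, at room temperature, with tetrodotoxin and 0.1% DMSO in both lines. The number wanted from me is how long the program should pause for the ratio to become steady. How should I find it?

A solvent artefact is the obvious worry, but the DMSO is the same on both sides of the switch.

I am, though, blocking one route while watching a quantity that several routes feed. When a drug also shifts the force driving the others, their response gets credited to the wrong source. NPPB depolarizes these neurons, which probably draws chloride in through whatever remains open. The signal may therefore climb, and real influx could be mistaken for acid quenching the YFP.

That mistake requires me to assign the shift a cause, and I am only timing it. A trace that levels off at four minutes calls for the same pause whether chloride or protons moved it.

So a plain time course will do. I will record a stable baseline, switch to NPPB and follow the ratio until it flattens, expecting three to four minutes. After repeating this on several coverslips, I will set the pause to cover the slowest.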